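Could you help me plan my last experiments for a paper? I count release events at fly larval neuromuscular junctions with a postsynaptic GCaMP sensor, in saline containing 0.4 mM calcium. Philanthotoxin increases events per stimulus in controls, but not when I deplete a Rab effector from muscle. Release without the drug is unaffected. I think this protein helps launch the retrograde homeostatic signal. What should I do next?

First check whether the signal is sent but cannot raise release at 0.4 mM. Your imaging would look identical, and neither muscle specificity nor normal baseline release excludes this.

Measure treated and untreated larvae of both genotypes by two-electrode voltage clamp in 1.5 mM calcium, at your usual magnesium. Quantal content is mean evoked current over mean miniature current. Even a total block may disappear here, though some persist.

Also apply toxin at 0.3 mM and record immediately after changing to 1.5 mM. If quantal content fully offsets the smaller miniatures, your paper should describe calcium-sensitive expression with apparently normal induction.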